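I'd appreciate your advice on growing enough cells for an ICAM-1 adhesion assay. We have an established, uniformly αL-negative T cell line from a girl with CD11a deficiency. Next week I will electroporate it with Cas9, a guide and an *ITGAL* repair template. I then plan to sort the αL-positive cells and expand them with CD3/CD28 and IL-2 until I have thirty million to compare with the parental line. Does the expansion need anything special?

Your usual conditions will do. Special care is warranted when the αL-positive cells are spontaneous revertant memory T cells taken from a patient's blood. Those seem to fail to proliferate with CD3/CD28 or PHA, though only scattered experience says so, and their division should be checked before anyone commits to a line. Your starting line is uniformly negative, so the positives will be cells that you have repaired within an already growing culture. Standard expansion is right for them and for their deficient parents.

Stain for αL four days after electroporation, when you can expect about 20–30% of cells to be positive. Choose your starting number with that yield in mind, allowing for losses during electroporation and sorting. Collect the positives and restimulate them on your normal schedule, keeping a mock-electroporated parental culture in step with them.

Before the assay, restain to check purity and rest both cultures for the same period. Restored adhesion and migration on ICAM-1 will confirm that the repair is functional. Proceed with the sort and the CD3/CD28 expansion as you describe.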